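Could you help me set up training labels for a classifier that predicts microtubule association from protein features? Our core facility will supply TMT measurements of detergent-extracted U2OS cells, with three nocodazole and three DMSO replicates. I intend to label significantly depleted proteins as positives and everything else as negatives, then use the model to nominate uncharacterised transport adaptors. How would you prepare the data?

Change the negative class before you train anything. Dynein, dynactin, BICD2 and LIS1 become more abundant in U2OS residues when nocodazole lowers tubulin. Your rule would teach the model that the very machinery you care about is unrelated to microtubules. Retention at the nuclear envelope is the probable explanation, but its contribution relative to other sites remains open.

First, verify that tubulin and MAP4 drop. Compare equal cell equivalents and check loading with histones. Dynein is unsuitable as a positive control, and scaling to it would make steady proteins look depleted.

Next, divide the proteins into falling, rising and roughly unchanged sets. Most will be in the last. Have candidates imaged in DMSO and nocodazole, each with and without extraction, so that you know which structure retains them.

Give a positive label to proteins that fall and localise to microtubules. Label the dynein group from its established biology. Leave other risers and unchanged suspects unlabelled until they have been imaged, and keep them out of the negative class in your first model.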